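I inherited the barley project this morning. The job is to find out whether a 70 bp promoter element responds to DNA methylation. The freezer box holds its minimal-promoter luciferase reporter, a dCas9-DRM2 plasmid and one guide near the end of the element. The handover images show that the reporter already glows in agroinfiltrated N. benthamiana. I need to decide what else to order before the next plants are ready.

I can't assume that glow comes from unmethylated DNA. If the leaf methylates the element first, DRM2 could miss a real dependence. I'll order dCas9-TET1, its dead version and a central guide, and run each guide separately against scrambled.

Within leaves, I'll divide active TET1's targeting/scrambled ratio by dead TET1's. Values consistently under one would mean methylation sustains activity, and values over one would mean repression.

Host methylation is only thinly supported, so I'll bisulfite sequence control and targeted patches. If the baseline looks saturated, I'll test adding methylation in budding yeast.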